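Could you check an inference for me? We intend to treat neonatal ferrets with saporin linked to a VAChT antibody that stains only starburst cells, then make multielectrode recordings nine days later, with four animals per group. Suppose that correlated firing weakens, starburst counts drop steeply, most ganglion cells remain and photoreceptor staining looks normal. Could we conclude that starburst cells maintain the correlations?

Your argument lets a few surviving populations vouch for all the uncounted ones. That is risky with any targeted poison. Living cell types differ in what they take in and what they can withstand, and neither property shows up when an antibody is applied to fixed tissue. Healthy cells on both sides of a layer say little about the cells within it.

Here, ganglion cells and photoreceptors would be vouching for everything between them, so the lesion could appear much narrower than it is. You might publish a starburst function on the strength of a retina missing two kinds of interneuron.

In fact, this treatment can deplete ferret horizontal cells as heavily as starburst cells while producing exactly the histology you describe. That knowledge rests on one regimen, and neither the reason for the loss nor its effect on firing is established.

Survey every layer in vertical sections at the recording age and matched eccentricity, using ChAT, calretinin and Brn3a. Count horizontal cells separately from other calretinin-positive cells. For each class, calculate loss as 1 − (treated density / control density), in cells per millimeter, and compare it with the starburst loss. With four animals, a nonsignificant difference does not demonstrate sparing. If horizontal cells are substantially reduced, or go uncounted, write that the treatment weakened correlated firing and that the starburst contribution remains unresolved.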